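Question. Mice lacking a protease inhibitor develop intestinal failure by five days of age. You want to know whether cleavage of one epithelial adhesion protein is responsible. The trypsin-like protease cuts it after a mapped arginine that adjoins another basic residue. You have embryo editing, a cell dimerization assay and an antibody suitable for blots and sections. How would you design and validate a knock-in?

Model answer. The handiest tools here report early stages in a protein's working life. Such readouts flatter, because a more demanding task can fail while they stay normal. In one light-controlled protein trap, the sensor resets in darkness but the released cargo may never be recaptured, probably partly because the anchor clumps.

Likewise, normal abundance, location and dimerization cannot promise a gut barrier. Replacing both basic residues with alanine preserves all three yet gives a null-like mouse, for unresolved reasons. Its illness could mask a rescue and wrongly acquit cleavage.

I would therefore replace only the arginine preceding the cut, P1, with glutamine, which leaves little cleavage for a second change to remove. I would confirm resistance by blotting inhibitor-deficient tissue. Next I would compare otherwise normal homozygotes with wild-type mice and both substrate and protease knockouts for survival, histology and permeability. Provided they did not resemble the substrate knockout, I would score rescue at five days, before the allele's own defects appear.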